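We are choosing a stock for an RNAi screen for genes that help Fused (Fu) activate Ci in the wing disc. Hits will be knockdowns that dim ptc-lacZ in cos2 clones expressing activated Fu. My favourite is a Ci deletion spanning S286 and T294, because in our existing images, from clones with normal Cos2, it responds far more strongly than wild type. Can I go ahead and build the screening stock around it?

Build it around wild-type Ci. Without Cos2, Fu strongly stimulates Ci with intact sites, but it fails to stimulate, and often inhibits, variants missing a cluster, even hyperactive ones. Your deletion loses S286/T294, so its brightness would be largely Fu-independent, and knocking down a true Fu helper could leave clones unchanged or brighter. If you want the deletion, keep Cos2 and use smo clones. Evidence for this reversal is limited, so first measure both alleles with and without Fu in both backgrounds, and screen only where Fu clearly raises the reporter.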